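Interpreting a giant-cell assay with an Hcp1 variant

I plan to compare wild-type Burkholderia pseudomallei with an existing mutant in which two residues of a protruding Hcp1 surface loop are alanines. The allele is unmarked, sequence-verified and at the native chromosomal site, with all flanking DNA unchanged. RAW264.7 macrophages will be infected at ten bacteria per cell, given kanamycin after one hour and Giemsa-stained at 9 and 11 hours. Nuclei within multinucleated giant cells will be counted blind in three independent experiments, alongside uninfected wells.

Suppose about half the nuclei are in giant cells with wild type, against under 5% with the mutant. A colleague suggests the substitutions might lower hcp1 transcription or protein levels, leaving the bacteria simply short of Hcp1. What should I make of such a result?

I'll follow Hcp1 from its gene to the fusion count. The allele sits at its native site, with the same promoter, ribosome-binding site and neighbours, and there is no marker to disturb the operon. Two changed codons could slightly alter the message's stability or translation, but I see little reason for a large fall in production.

Next, the protein has to fold and survive. Substitutions in a buried core can cause degradation, but alanines in a protruding surface loop are usually well tolerated. To take fusion from about half the nuclei to under 5%, I would expect a shortage to have to be substantial, probably severalfold. That isn't excluded, but it is an unlikely consequence of this change. An immunoblot of bacteria-associated Hcp1 under expressing conditions, using an antibody that doesn't depend on the loop, would answer the colleague directly.

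Hcp1 must then assemble and be exported by the secretion apparatus that drives fusion. A normally abundant protein could fail at either step, so I would risk overreading the count if I said the loop itself acts on host membranes. However, such a failure would still be a functional consequence of altering the loop. For the same reason, finding less Hcp1 in the supernatant would not show that less had been made.

I would take the result as good evidence that one or both loop residues are important for Hcp1-dependent giant-cell formation, with fusion reduced more than tenfold at these times. Impaired Hcp1 function is the likeliest explanation, and simple shortage is much less likely. The assay leaves open which step between assembly and fusion is affected.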